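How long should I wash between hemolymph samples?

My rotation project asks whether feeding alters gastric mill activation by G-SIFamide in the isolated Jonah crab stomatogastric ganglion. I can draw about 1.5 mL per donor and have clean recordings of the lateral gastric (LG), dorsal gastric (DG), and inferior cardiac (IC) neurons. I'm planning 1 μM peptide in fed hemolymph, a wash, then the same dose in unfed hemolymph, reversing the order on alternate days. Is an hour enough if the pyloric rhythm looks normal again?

**Best answer:** Don't count on any same-day wash. Once a ganglion has seen that peptide in hemolymph (or 10 μM in saline), expect most of its gastric mill response to be gone for hours. Reversing the order spreads that loss over both conditions and shrinks their difference.

Your check would pass anyway, since pyloric excitation remains and DG may still burst. A test pulse of 1 μM in saline won't help either, because it seldom starts the rhythm even in fresh ganglia.

Instead, draw lots to give each ganglion just one donor type, either fed an hour before or unfed for at least 24 hours. In a 300–500 μL petroleum jelly well, apply chilled, fresh hemolymph for 15 minutes, then switch straight to that hemolymph plus 1 μM peptide for another 15.

Skip minute one and label four 200-second stretches rhythmic, irregular, or nonrhythmic. Look for IC bursts of at least one second with pyloric interruptions, as DG timing is too variable to rely on LG/DG alternation. Compare rhythmic fractions with ganglia as your n.

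The feeding effect is less firmly established than the desensitization, which you can check by washing and reapplying the same mixture. Keep that repeat out of your main analysis.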